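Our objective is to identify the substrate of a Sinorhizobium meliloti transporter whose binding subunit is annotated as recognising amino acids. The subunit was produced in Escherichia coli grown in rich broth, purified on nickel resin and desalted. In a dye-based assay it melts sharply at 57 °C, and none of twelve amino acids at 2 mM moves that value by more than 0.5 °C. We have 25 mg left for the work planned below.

The first priority is to strip the protein and repeat the same twelve compounds. Binding proteins can hold host metabolites throughout purification, and a true ligand that appears inert can give a shift near 10 °C after exhaustive dialysis. Equilibrium theory suggests that 2 mM ligand should stabilise the protein regardless, but that prediction is not a safe basis for excluding candidates.

1. We will reserve an untreated aliquot and dialyse the rest against four successive buffer changes with strong agitation. One bath may fail because emptied sites recapture released ligand.

2. We will retest the twelve amino acids at 2 mM with 30 µM protein, running treated and untreated samples together, each with its own buffer control. We will then cover the remaining amino acids, since annotation predicts a class better than a compound.

3. If nothing responds, we will unfold the protein in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and screen again. That melt demonstrates folding but does not establish an empty site.

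4. Compounds giving about 2 °C or more, and their relatives, will go to isothermal titration calorimetry. We will not rank affinity by shift size.

5. Using accurate concentrations, we will compare the fitted stoichiometry with the expected one ligand per protein. A much lower value suggests residual ligand or inactive protein, so we will strip further and see whether it rises. A fall in baseline melting temperature would also support removal, and mass spectrometry can test occupancy directly.

6. Only if stripped protein remains unresponsive will we try other compound classes.

The supporting evidence covers few proteins, and carryover is inferred from recovered binding. Success is not assured, and a final negative will be reported as compatible with an untested ligand, persistent occupancy or faulty refolding.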